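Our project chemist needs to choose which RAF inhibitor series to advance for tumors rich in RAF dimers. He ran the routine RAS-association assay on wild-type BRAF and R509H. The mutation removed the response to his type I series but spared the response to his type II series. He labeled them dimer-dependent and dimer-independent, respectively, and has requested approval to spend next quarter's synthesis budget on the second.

Those labels cannot yet justify the budget. R509H itself can cut type I affinity roughly fivefold while sparing type II binding, so his split may reflect which compounds still occupy the mutant.

Have him measure tracer displacement for each candidate on both purified domains, calculating Ki = IC50/(1 + [tracer]/Kd) with protein-specific tracer Kd values, and extend cellular dosing wherever affinity drops. He should also measure cellular dimers, which type II compounds can still induce. Keep a label only where binding survives and dimers disappear. Otherwise, choose the series on other evidence.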